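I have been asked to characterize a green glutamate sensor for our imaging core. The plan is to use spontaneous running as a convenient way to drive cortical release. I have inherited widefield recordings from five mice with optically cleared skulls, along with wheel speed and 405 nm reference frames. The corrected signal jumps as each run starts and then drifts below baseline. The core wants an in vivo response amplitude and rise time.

I need to know what a protein that senses nothing would do here. Blood absorbs the light going in and coming out, whichever green sensor I use. Under cleared skull, ordinary GFP can give this same jump and drift, so I could end up publishing vascular kinetics as sensor specifications. The reference frames do not settle it, since 405 nm light samples tissue and blood differently.

My priority is therefore to get GFP-only mice with comparable expression, the same surgery and the same optics. I will correct both groups identically, calculate (F − F0)/F0 against resting fluorescence, and compare each region at equal running speeds. Flat control traces, early and late, would justify our correction. Otherwise I will estimate sensor minus GFP, resampling animals and then runs, and quote approximate values only where the sensor clearly exceeds the control.

I will also request glass windows, expecting them to remove most of the spurious jump but leave the drift. That expectation has a thin basis, so windowed animals will need their own controls.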